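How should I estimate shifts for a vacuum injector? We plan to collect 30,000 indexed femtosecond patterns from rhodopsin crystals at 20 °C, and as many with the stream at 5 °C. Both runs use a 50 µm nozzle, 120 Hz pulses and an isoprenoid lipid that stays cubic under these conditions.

You're changing the temperature of something that has no walls around it when measured. Its thickness can then change with its flow, and so can the particles per shot. Assume one yield for both streams and you may overbook the cold run.

In helium at lower pulse rates, cooled cubic phase can widen and build lumps instead of breaking away, probably through stiffening. Hits can about double, and indexed frames increase although a smaller proportion of hits indexes, apparently because of overlaps. For vacuum at 120 Hz, that's only a suspicion.

To settle it, run a short pilot at each temperature and film the interaction point with X-rays on, since offline extrusion can understate the widening. Average dozens of diameters. If the effect carries over, the cold stream should be wider and give more hits. Either way, divide 30,000 by each pilot's indexed frames per collected frame, and book time for that many pulses.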